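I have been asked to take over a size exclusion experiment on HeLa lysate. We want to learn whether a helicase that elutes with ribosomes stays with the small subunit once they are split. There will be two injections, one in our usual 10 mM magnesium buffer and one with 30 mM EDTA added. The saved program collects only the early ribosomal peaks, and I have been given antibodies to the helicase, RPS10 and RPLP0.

The collection window has to change first. Chelating magnesium loosens rRNA folding, and at this dose RPS10 seems to leave the human small subunit almost entirely. On a gradient it would stay at the top, so on my column it should emerge late, far from 18S rRNA, when the program is sending everything to waste. Part of the RPLP0 should also turn up without 28S rRNA.

I will collect both runs to the end and divide each fraction between RNA and protein extraction. Absorbance and the two rRNAs will tell me where the subunits are. I expect them slightly earlier than native subunits, because they become less compact. Then I will blot everything alongside input. Full-length RPS10 in late fractions, with intact rRNA and dissociated ribosomes, would indicate release.

This expectation rests on qualitative evidence from a single cell line, and I do not know which other small-subunit proteins stay put. Any replacement marker must first coelute with 18S in my buffer. If the helicase also elutes late, I cannot conclude that it never bound the subunit.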